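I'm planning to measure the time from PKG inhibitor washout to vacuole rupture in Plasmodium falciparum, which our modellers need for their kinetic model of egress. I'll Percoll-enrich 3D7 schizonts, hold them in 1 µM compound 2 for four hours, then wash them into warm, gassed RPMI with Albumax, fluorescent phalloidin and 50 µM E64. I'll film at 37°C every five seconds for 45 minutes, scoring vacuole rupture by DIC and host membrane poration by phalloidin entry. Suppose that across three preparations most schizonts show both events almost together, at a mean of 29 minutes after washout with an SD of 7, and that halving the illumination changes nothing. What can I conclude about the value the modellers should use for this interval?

A mean of 29 minutes with an SD of 7 fits mostly inside a 45-minute film, so losing the late tail should bias it only slightly, provided the cells without events aren't a large, slower population. Five-second frames are ample, and the unchanged timing at half illumination makes light damage an unlikely explanation.

Percoll could stress the cells, but it is removed hours before filming. The compound 2 hold lets schizonts gather at the PKG-dependent step, and clearing the drug takes time, but both belong to the washout interval the modellers requested. Warm, gassed medium with Albumax should support normal egress. Phalloidin binds actin, yet it stays outside until the host membrane becomes permeable, so it has little opportunity to affect earlier events.

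E64 is harder to dismiss. It is there to prevent final rupture of the red cell, keeping the cell in place while phalloidin enters. However, it is a broad, irreversible cysteine protease inhibitor, present at 50 µM throughout the interval being timed. Vacuole rupture depends on the serine protease SUB1 and can proceed in E64, but proceeding doesn't establish that it happens at normal speed. Cysteine proteases could contribute to the rate without being essential, and half an hour seems slow for a cascade poised to start once PKG is released.

Seeing rupture and poration together doesn't settle this, because a delay upstream would move both. Agreement across three preparations doesn't either, since all three contained E64. Nor does the measurement you need require the drug, as DIC can show vacuole rupture before the merozoites disperse.

I would report 29 minutes, SD 7, as the interval in 50 µM E64, and hold it back as the parameter for uninhibited egress. Split each preparation at washout, film with and without E64 under otherwise identical conditions, and give the modellers the distribution from the E64-free cells. I am unsure whether the drug causes an appreciable delay, and the two values may well agree, but I am confident that the present design cannot tell you.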